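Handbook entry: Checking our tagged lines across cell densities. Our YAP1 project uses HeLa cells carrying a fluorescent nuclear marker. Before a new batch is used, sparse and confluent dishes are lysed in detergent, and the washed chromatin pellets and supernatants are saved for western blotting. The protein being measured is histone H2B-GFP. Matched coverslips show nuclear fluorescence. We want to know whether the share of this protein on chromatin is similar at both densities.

1. Consider the target. Loosely bound YAP1 can wash out, so it needs DSP crosslinking before harsh chromatin washes, or when it images as nuclear but blots as soluble. Otherwise, ordinary fractionation serves for its localization. H2B sits tightly in nucleosomes, so proceed without crosslinking.
2. Blot equal cell equivalents of both fractions, so their signals are comparable, and probe H3 to confirm chromatin recovery.
3. Compare pellet/(pellet + supernatant) between densities to assess incorporation.
4. Check against the coverslips, as you should for YAP1, whose losses differ unpredictably between labs.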